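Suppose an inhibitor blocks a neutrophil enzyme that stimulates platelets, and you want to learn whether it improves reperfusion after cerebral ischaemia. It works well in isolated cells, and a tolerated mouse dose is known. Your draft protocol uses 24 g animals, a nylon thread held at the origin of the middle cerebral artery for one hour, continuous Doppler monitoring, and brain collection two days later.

Coat the thread with about 5 µg of collagen before inserting it. After heat-blunting and disinfection, pass its end repeatedly through a 1 mg/ml suspension and let it dry in air. Choose the fibrillar reagent sold for platelet aggregometry, since gelatin and soluble collagen may not stimulate platelets equally well. Find the load by dividing a batch's dry weight gain by the number of threads, then hold the procedure constant.

A plain thread acts largely as a removable plug. Once it is out, controls may sit less than twenty percentage points below baseline, so even a good inhibitor can look useless. Collagen is intended to provoke persistent thrombosis and may widen that gap to around sixty points.

Support comes from one laboratory, without direct demonstration of cerebral thrombi. Confirm the gap yourself using vehicle and both kinds of thread at equal diameter, and size the main experiment from that variance. Exclude perforations and failed occlusions, but never poor reflow alone. Check any benefit against neurological scores and swelling-corrected infarct volume at 48 hours.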